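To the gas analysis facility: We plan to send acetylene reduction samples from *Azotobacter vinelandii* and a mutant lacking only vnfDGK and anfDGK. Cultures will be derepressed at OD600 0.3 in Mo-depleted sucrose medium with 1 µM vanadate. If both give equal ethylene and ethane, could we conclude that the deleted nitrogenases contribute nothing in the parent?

Your comparison removes a component but records only the end result, which a backup can sustain. Cell biologists meet this with lamins: a poorly assembling mutant can still line the nucleus because a lipid anchor holds it there. Your backup is the remaining nitrogenase, NifDK, so you could dismiss enzymes that do much of the parent's work.

Equal readings would not justify that conclusion. In this medium, the mutant builds up NifDK, plausibly containing vanadium cofactor, and can give parental ethylene with the same 0.6% ethane. Neither gas tells us which protein made it. Please add ΔnifDK cultures, Mo-replete cultures and cell-free blanks, and save pellets from every strain for NifDK, VnfK and VnfG immunoblots.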